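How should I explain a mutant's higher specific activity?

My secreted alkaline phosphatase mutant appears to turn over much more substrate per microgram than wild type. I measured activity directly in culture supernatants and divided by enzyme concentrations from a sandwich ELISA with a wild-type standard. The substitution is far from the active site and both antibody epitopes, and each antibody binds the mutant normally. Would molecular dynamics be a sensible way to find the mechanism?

Verify your denominator before simulating anything. If the ELISA sees only a quarter of the mutant, an unchanged enzyme looks four times as active. That can happen despite normal binding by each antibody, since the detector has to recognize already captured enzyme. Changes transmitted from the capture site are a plausible, unproven cause. Linear dilution does not exclude the problem.

Purify both enzymes from your usual host and process, and measure them by A280. Prepare serial dilutions in spent control medium on a single plate, fit four-parameter logistic curves, and check that they are parallel. Then find r = mutant concentration reported by the wild-type curve / actual mutant concentration.

Remeasure the mutant supernatants against the mutant standard, and validate with known additions at roughly five levels on several days. If r is constant across dilutions, you can also repair your existing numbers: concentration = old reading / r, so specific activity = old specific activity × r.

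Without pure protein, estimate enzyme amounts by stained-gel densitometry. Look for a mechanism if the advantage is still there afterwards.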